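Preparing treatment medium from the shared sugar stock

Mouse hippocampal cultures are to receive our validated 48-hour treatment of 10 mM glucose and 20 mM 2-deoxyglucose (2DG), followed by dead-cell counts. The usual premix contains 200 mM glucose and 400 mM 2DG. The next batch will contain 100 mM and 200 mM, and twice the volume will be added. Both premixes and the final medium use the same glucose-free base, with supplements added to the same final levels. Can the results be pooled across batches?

Yes, the preparations are equivalent. Dilution becomes a concern when the final sugar concentrations fall, because hippocampal neurons then die more even at an unchanged 1:2 ratio. Here only the stock is weaker, and the cells still receive 10/20 mM.

1. Calculate stock volume as final concentration times final volume, divided by stock concentration. For 10 mL of medium, use 1 mL of the new premix in place of 0.5 mL of the old. Either supplies 100 micromoles of glucose and 200 micromoles of 2DG.
2. Add the supplements and bring the total to 10 mL with glucose-free base. Because the premix is made in that base, its larger volume dilutes nothing else.
3. Run the usual normal-medium and glucose-matched mannitol controls, since background death varies among cultures.
4. Score dead nuclei over total nuclei as usual, and record the stock batch and final concentrations so that the preparation can be traced.

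No new concentration series is needed. Use the new premix and pool the results as you normally would.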